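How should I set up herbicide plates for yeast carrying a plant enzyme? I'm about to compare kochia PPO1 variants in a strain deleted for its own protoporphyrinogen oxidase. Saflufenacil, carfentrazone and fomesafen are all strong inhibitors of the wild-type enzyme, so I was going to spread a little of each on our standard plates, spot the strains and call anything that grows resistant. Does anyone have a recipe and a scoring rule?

The biggest improvement you can make is to pick a plate pH for each herbicide, using wild type as your test. Yeast running on kochia (Bassia scoparia) PPO1 is hit harder by saflufenacil at pH 3 than at pH 6, possibly because more of the weak acid is uncharged and able to enter cells. Carfentrazone shows the opposite pattern. On one standard medium, your rule could end up calling even wild type resistant.

Start by making glycerol-ethanol agar, on which your knockout needs the plant enzyme, at both pH 3 and pH 6. Prepare 100 mM herbicide stocks in DMSO and mix them in before pouring. Add 5 mL of saflufenacil stock per liter of pH 3 agar for 500 µM, and 1 mL of carfentrazone stock per liter of pH 6 agar for 100 µM. Pour matching DMSO-only plates too.

With the gene expressed from the ADH1 promoter, those recipes all but stop wild type while resistant variants grow densely. They come to about 600 and 200 times the respective enzyme IC50s, and a lighter dose might serve.

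You don't name your promoter or strain background, so calibrate before screening. Run 0, 5, 20, 100 and 500 µM at both pH values, with equal DMSO throughout. Spot wild type, a variant known to resist that herbicide and an empty-vector strain. Check that only the strains with the plant gene grow at zero dose. Then keep the lowest dose, and its pH, at which wild type stops and the resistant control carries on. A common pH is fine if it gives that separation for every compound you use.

Don't count on spreading fomesafen. Applied that way, it leaves this yeast growing at either pH even at 500 µM, thousands of times its enzyme IC50, although it controls plants. Poor uptake, efflux, metabolism or the spreading itself could be responsible.

Call a variant resistant only when it grows on a plate that suppresses wild type. For fomesafen, and anything else that fails that test, use enzyme or whole-plant assays.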